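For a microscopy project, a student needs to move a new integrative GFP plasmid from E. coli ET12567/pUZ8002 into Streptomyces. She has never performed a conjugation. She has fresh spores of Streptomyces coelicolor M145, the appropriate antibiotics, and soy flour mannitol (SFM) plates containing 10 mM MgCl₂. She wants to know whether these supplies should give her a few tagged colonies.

The recipient is M145, a standard strain with established mating conditions. Expected colonies equal viable recipients multiplied by exconjugant frequency, and that frequency depends on agar and donor. For an untested isolate it might be effectively zero on SFM, which justifies running casein starch agar and a methylating donor alongside. Here both factors are known: M145 mates well on SFM, and it restricts methylated DNA, making ET12567 appropriate. About 10⁸ spores should therefore give ample colonies. She should follow the standard protocol with her existing supplies and confirm integration by PCR.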